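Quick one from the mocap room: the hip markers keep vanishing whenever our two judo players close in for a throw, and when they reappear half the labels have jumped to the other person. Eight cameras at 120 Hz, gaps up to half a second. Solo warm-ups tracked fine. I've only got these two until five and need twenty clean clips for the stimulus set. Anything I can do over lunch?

The players are hiding each other's hip markers, and the software is guessing labels when they reappear. Over lunch, I'd do this:

- Add three or four markers around each pelvis, clear of grips and landing areas, so you can rebuild the hips from any three visible ones. Use soft markers on tight wraps, without jackets if possible.
- Give each player a different asymmetric layout, then recalibrate both subjects.
- Lower two cameras to hip height, looking in from opposite sides, and recalibrate the volume.

Process one test throw first, rotating the pair if gaps persist. Start and finish each take apart in T-poses, and aim for forty takes. Swapped labels can wait until tonight, but half-second gaps are too long for splines, so retake any you can't rebuild, using more open throws if necessary.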